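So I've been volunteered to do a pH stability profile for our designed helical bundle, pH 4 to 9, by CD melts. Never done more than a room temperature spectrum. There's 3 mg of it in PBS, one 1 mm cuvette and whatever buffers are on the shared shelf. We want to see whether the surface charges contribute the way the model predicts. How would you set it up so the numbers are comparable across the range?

Use one buffer mixture throughout: 5 mM each of acetate, phosphate and borate, at six whole pH values, adjusted to 50 mM ionic strength with NaCl. Avoid Tris, which drifts on heating.

Dialyse out the PBS, then dilute to 0.2 mg/mL and check each final pH. Each 300 µL fill uses 60 µg, so triplicates are affordable.

Follow 222 nm from 10 to 95 °C at 1 °C/min, stoppered, using fresh sample each time. Cool and rescan, since without refolding you only have an apparent Tm. Start with pH 7, and if it won't melt, use guanidine throughout, accepting that it masks charge effects, or preferably urea titrations at 25 °C.

Stray metal on surface histidines or carboxylates may raise Tm as pH rises, mimicking a charge effect. At each pH, also melt Chelex-treated protein in treated buffer, rechecking pH. If Tm drops beyond replicate scatter, use treated samples throughout.

Finally, repeat pH 4, 7 and 9 with 500 mM NaCl. A flatter profile supports a surface charge contribution.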